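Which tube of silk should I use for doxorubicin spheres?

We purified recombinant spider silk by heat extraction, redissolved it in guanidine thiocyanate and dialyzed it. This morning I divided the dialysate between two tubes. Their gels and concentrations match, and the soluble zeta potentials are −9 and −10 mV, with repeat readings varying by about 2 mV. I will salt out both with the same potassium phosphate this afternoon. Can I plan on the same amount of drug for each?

Best answer: Yes, use the same recipe for both.

Soluble readings can mislead when stocks have different purification histories. Acid-extracted silk that never meets guanidine can be folded differently from heat/guanidine silk, despite matching gels. It can look less negative in solution and still assemble into more negative spheres that hold more doxorubicin. If you were choosing between those routes, you would need to compare the finished particles.

Your tubes, however, were filled from one dialysate this morning. They share every purification step, and their 1 mV gap lies within your measurement scatter. There is no reason to compare their folding or reprocess either one.

Mix each with phosphate at the same ratio and speed, wash the spheres, and run your routine loading assay. Subtract the supernatant drug concentration from the starting concentration, multiply by the volume, and divide by the sphere mass. Expect agreement within your usual preparation error, and record the two as technical replicates of a single stock.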